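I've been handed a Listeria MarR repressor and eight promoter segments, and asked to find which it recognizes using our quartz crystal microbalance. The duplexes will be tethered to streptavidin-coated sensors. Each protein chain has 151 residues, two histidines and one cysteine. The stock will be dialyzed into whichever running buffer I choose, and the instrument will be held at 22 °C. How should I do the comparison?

The usual worry with a crystal is a false shift from mismatched liquids, but dialysis into the running buffer takes care of that.

What holds my attention is that I'll infer preference from load, and the protein can form bonds that increase its own size. Wherever that is possible, a heavy deposit needn't mean a favored partner. Oversized complexes sticking indiscriminately might produce it too.

Here, oxidation during dialysis could connect dimers through their cysteines. The crystal would sense those complexes along with their trapped water, so segments without a site could look occupied. I might report eight binding regions where there is one.

I can only suspect this on a microbalance. The limited evidence is from SPR, where an oxidized MarR repressor bearing one cysteine per monomer can respond strongly to every probe, probably because disulfides build multimers. Its specific sites become visible only in reducing buffer.

I'll therefore purify with 1 mM TCEP and use fresh 1 mM DTT for dialysis, dilution and running from the first comparison. Because thiols bind gold, I'll first confirm that my coated sensors hold a steady baseline in it. Then I'll test 10, 100 and 1,000 nM, adding an unrelated duplex. Mass photometry of reduced, untreated and peroxide-treated samples should tell me whether reversible larger species form. If all eight segments load alike, I'll repeat with pre-reduced protein before considering dilution, salt or competitor.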